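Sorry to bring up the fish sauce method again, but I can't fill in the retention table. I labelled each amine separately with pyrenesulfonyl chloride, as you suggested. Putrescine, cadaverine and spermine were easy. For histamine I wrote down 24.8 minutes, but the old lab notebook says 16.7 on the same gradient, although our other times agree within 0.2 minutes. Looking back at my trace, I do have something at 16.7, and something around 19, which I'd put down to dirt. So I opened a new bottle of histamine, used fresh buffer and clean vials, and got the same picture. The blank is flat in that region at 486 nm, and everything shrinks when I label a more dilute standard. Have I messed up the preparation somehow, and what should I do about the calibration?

Your preparation is probably fine. Histamine fully labelled with pyrenesulfonyl chloride can give three widely separated peaks, probably isomers, and your checks suggest all three come from it. The notebook most likely records the first and you recorded the last.

1. Enter all three times as histamine.
2. Label five standard levels and a spiked fish sauce series, keeping pH, heating and time to injection identical. Reinject hours later to check stability.
3. Sum the three areas in both standards and samples. Using one loses signal and biases the result if its share varies.
4. Check that none overlaps your internal standard or another amine, especially cadaverine, which can elute just before the 24.8 peak. Aim for a resolution of at least 1.5.

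If the sauce and standard slopes differ, use standard addition. If summed areas wander or recovery still falls outside roughly 80 to 120%, measure histamine with OPA instead.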